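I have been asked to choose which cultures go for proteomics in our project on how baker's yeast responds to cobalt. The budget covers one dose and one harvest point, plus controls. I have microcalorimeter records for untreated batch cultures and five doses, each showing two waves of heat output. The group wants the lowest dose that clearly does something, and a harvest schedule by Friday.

Both choices depend on which metabolic phase responds. Ranking doses by early doubling time could miss a response in the second wave, or a higher maximal rate masking poorer nutrient affinity.

So I'll redraw power P against accumulated heat H, which removes lags, and cut each record between its waves. With H still counted from the start, each segment gets its own fit:

P = r0·H·(H0 − H)/(H0 − H + Hf).

That gives me the saturated growth rate r0, the exhaustion heat H0, and Hf, which rises as apparent affinity falls. Transitions and tails stay out.

Against the corresponding untreated wave, I'll calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. I want the lowest dose that moves either wave clearly away from (0.5, 0.5), even when I alter the fitting window. We should harvest within that wave, matching treated and untreated cultures by their position on the heat curve, since equal clock times could catch different phases. An affinity shift won't identify a mechanism, so I won't promise transporter hits.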